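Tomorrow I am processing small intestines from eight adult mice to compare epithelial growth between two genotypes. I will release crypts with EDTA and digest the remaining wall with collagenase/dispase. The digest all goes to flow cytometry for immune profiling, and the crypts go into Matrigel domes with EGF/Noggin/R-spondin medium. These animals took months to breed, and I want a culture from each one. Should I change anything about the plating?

No, plate the domes as planned. An hour of attachment on set gel before covering is needed when you grow spheroids from the adult collagenase/dispase digest, which often fails if embedded directly. Your digest is going to the cytometer, and the EDTA crypts you are culturing grow reliably inside gel. Mix equal numbers of crypts from each mouse into cold Matrigel, set the domes at 37°C, and add your medium. Refresh it every two to three days, always including R-spondin, and expect organoids from essentially every animal.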